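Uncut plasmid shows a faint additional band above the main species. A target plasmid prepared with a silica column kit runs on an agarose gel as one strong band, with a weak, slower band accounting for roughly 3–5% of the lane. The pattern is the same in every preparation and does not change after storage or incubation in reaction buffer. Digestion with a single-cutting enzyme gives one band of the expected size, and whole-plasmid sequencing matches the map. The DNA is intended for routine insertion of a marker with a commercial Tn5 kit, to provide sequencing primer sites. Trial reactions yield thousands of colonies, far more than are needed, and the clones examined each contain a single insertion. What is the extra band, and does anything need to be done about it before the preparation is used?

The extra band is almost certainly open-circular (nicked) plasmid, and nothing needs to be done about it. A single break in one strand releases the supercoils, so the molecule runs more slowly through agarose. A little nicking occurs during lysis and purification, and 3–5% is normal for a good column preparation.

A small amount of supercoiled dimer can run in a similar position and would also give one band of the expected size after digestion. At this level, the distinction makes no practical difference. The digest and sequencing argue against a second plasmid, the stability in reaction buffer argues against nuclease contamination, and Tn5 inserts readily into both nicked and supercoiled DNA. Your trial reactions already show that the preparation does its job.

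You can go ahead as follows:

1. Keep the trial conditions, including the roughly equimolar ratio of transposon to target that these kits usually recommend, since excess transposon encourages double insertions.
2. Pick clones from the trial plates if they are still fresh, as you may not need another reaction. With reads of about 700 to 800 bases in both directions, three or four clones per kilobase of plasmid is a reasonable start.
3. Sequence outward from both transposon ends, and close any gaps with more clones or a custom primer. Expect few insertions in the origin, or in the backbone resistance gene if you also select for it.

When assembling the reads, trim the transposon sequence and remove one copy of the 9 bp target duplication that Tn5 creates at each insertion.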